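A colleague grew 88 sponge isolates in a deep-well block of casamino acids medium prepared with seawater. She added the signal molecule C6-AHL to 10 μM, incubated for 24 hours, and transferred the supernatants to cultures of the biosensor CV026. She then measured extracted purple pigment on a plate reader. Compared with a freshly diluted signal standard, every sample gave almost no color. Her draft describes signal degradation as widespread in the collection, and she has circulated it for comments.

Dosing cultures directly is customary, but seawater casamino acids medium can eliminate the CV026 response without any cells. A fresh standard cannot reveal this, however precisely the pigment is measured, so her conclusion is unsupported.

She should grow the isolates as before, spin down the block, remove the medium, and resuspend the pellets in phosphate-buffered saline with 10 μM C6-AHL. Cell-free wells of that solution should share the entire incubation. Only if those wells still induce strong pigment should she treat pale samples as candidate degraders.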